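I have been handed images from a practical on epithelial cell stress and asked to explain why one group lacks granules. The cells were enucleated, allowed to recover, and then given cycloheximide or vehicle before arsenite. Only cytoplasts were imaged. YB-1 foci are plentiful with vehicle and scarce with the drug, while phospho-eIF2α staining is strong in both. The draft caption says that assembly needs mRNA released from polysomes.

Granule loss despite phosphorylated eIF2α would make me check HuR localization in intact cells given C16 or actinomycin D, since both bring nuclear RNA-binding proteins into the cytoplasm. Here the nuclei were gone before the drug arrived, so there was no nuclear pool to move.

Cycloheximide traps mRNA in polysomes downstream of eIF2α, which explains both observations. I will score each cytoplast as total granule area × (mean granule intensity − surrounding cytoplasmic intensity), compare drug with vehicle, and keep the caption.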